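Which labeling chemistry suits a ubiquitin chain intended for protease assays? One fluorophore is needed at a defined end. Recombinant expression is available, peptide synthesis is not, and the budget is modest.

Use cysteine-maleimide labeling. Ubiquitin has no native cysteine, so adding one gives you a single, cheap labeling site. Put it at the C terminus in place of Gly76, which also restricts that unit to the proximal end.

Reduce the monomer, desalt into pH 7 HEPES, and react 100 µM protein with a threefold excess of dye for two hours at room temperature in the dark. Quench with DTT, desalt, and confirm by intact mass. Then assemble the chain enzymatically and separate lengths by cation exchange.

Fluorescein maleimide is cheapest, while TAMRA is more photostable and less pH sensitive. If your protease trims the labeled tail, put the cysteine near the N terminus of a chain-capping distal ubiquitin instead. FlAsH on a tetracysteine tag may suit some proteases, but it impairs USP54, so use TAMRA maleimide for that enzyme. With any label, compare cleavage with unlabeled chains before scaling up.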